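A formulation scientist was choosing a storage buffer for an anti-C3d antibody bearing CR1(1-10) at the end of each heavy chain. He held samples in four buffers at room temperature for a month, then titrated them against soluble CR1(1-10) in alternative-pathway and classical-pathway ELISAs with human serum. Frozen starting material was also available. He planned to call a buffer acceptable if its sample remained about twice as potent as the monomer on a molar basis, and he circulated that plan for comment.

Allowing one monomer's worth of potency per domain is customary, but here it could approve a buffer in which most alternative-pathway potency has disappeared. Intact material should be roughly 6 to 12 times as potent as the monomer in that pathway, probably because its two units bind adjacent C3b molecules. Only the classical assay should sit near twofold.

He should run stored samples, frozen starting material and monomer on the same plate at the same serum dilution. For each pathway, he should compute R = IC50(monomer) / IC50(fusion) using moles of intact protein. Reasonable provisional windows are 4 to 15 for the alternative pathway and 1 to 3 for the classical pathway. These are judgments, so repeated runs of verified starting material should replace them.

A stored sample with an alternative R near two needs checking for clipping, for example by reducing SDS-PAGE, even if its classical result passes. If both ratios are low, he should check concentration and general inactivation. An unusually high ratio warrants checking aggregation, concentration and the reference.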